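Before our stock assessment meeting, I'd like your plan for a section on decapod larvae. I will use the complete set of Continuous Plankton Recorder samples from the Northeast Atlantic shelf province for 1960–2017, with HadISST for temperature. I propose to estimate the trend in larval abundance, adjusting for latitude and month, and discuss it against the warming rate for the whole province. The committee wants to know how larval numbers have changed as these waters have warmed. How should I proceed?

Your approach is right for these data. Pairing a ship-based plankton trend with regional warming goes wrong when the sampled locations have a different temperature trend from their province. That happens with the recorder in the open-ocean North Atlantic Drift and sub-Arctic provinces, where sampled temperatures can stay flat or fall while the province warms.

Your samples come from the Northeast Atlantic shelf. There, for this survey, this temperature product and these years, the sampled locations warm at about the provincial rate. The regional figure therefore describes the warming of the water your larvae came from, whatever lies behind the mismatch offshore.

Estimate the larval trend with your month, latitude and year terms. For the warming rate, fit the province's full HadISST grid with:

temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error

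Give the committee the larval trend and b, each with its 95% interval, and discuss the change in larvae against the provincial warming rate as you proposed.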